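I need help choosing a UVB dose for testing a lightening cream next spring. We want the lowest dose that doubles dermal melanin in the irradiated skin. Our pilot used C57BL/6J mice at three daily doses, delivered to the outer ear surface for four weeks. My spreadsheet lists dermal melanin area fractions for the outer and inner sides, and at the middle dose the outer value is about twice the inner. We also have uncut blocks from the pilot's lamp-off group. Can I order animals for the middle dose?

Hold the order until you have cut those blocks, because you have not yet shown a doubling. Repeated UVB on one side of these ears can lower dermal melanin on the far side while the total stays close to normal. Your ratio may therefore have a shrinking denominator. If baselines are equal and the total is conserved, a ratio R means a true fold change of 2R/(1 + R). Your apparent doubling would be a gain of only a third, leaving the cream much less added pigment to act on than you planned.

That formula only illustrates the risk. Choose the dose from measurements made this way.

1. Section the lamp-off blocks alongside fresh sections from every dose. Stain them together and use the same threshold.
2. Trace the outer epidermis, outer dermis, inner dermis and inner epidermis.
3. Record melanin-positive area per millimeter of ear length in addition to area fraction. Values per length can be added and are not diluted when skin thickens.
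4. Average within each mouse, then within each group. Call the outer and inner dermal means E and S at each dose, and E0 and S0 in the lamp-off group.
5. Calculate E/E0, S/S0 and (E + S)/(E0 + S0), with confidence intervals from resampling mice. Do the epidermis separately.
6. Inspect S/S0. Even after baseline adjustment, your original ratio is off by the factor S0/S.
7. Select the lowest tolerated dose at which E/E0 reaches two, taking its uncertainty into account. If none does, revise the target and size the cream experiment for the smaller gain.

Include shams in the spring too, and describe the model as adding dermal pigment overall only if the sum increases. The inner-side decline rests on one laboratory's work and may vary with dose, so check it at all three of yours.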